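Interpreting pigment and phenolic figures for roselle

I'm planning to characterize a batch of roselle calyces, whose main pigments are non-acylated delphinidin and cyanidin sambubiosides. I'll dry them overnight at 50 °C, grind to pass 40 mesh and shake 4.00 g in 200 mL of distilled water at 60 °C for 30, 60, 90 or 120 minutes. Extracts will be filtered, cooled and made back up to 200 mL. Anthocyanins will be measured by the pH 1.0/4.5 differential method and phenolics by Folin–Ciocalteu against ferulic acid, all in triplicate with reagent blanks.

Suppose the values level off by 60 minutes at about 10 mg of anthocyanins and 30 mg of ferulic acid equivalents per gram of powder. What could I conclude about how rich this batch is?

A plateau can mean that extraction has finished, or that pigment is breaking down as fast as it dissolves. Non-acylated anthocyanins are relatively heat-sensitive, so the second possibility deserves a moment's thought. However, roselle's own acids bring the extract to roughly pH 2.5 to 3, where these pigments have half-lives of many hours at 60 °C. An hour should cost only a few percent, and overnight drying at 50 °C is also mild. Meanwhile, fine powder shaken in 50 mL of water per gram releases such soluble pigments quickly. The plateau therefore reflects essentially finished water extraction.

The pH differential method suits these pigments, and the two figures fit together, since anthocyanins contribute to the Folin response along with phenolic acids and other reducing compounds. State which anthocyanin you used for the calculation, and compare the phenolic value with others expressed as ferulic acid equivalents.

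Dried roselle varies from very little anthocyanin in pale types to roughly 20 mg/g or more in very dark ones. You can conclude that this is a well-pigmented batch, comfortably within the usual range for red roselle, with about 1% water-extractable monomeric anthocyanins and 3% phenolics as ferulic acid equivalents by powder weight. Sixty minutes is enough to extract them under your conditions.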